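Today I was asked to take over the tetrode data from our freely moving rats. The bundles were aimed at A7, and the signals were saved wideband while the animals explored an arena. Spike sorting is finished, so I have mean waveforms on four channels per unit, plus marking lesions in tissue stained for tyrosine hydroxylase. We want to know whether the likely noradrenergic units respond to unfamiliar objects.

The usual first move would be to split the units into narrow and broad, perhaps trusting only the notched ones. But that would let in ordinary spikes that are simply slow all over, while the notch rule would throw out plausible targets. A trough that lags out of proportion is the better clue.

I'll refilter everything to 0.3–3 kHz and use each unit's largest channel, flipping it so the main peak points up. Starting at a consistently chosen onset, I'll time the post-peak zero crossing (D2) and the subsequent trough (D3). Taking D3/D2 removes the overall slowness.

My starting threshold is about 1.7, but it comes from limited glass-electrode work, so tetrodes need their own calibration. I'll see whether ordinary units cluster near 1.5 and find the histogram gap with the object responses concealed. If the values run together, I won't claim two types.

High-ratio units whose sites fall among stained cells become putative noradrenergic. Finally, I'll test whether the labels hold across firing rates and whether reassigning close calls matters.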